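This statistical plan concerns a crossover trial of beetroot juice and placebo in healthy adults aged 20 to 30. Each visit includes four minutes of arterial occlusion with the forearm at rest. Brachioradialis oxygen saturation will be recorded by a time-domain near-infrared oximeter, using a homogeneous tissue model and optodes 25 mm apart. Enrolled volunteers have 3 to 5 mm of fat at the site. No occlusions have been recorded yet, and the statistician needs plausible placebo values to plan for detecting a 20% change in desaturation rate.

**Reference rate.** The calculation will assume a placebo decline of 4 percentage points per minute from about 70%, as is appropriate to this instrument type, spacing and muscle. A 20% effect is therefore about 0.8 points per minute.

This choice matters most. A rate near 11, which a clinical continuous-wave monitor or an oxygen-consumption calculation might suggest, would more than double the anticipated absolute effect and could leave the trial underpowered. Each device's sampled volume and algorithm shape its slope, and greater depth sensitivity does not guarantee a steeper one.

**Predicted course.** The nadir equals baseline minus the product of rate and time. This gives 58% at three minutes and 54% at release, if the decline stays linear. Saturation should then rise by roughly 1 point each second and temporarily exceed baseline.

**Cuff timing.** Occlusion will last four minutes regardless of the reading. Imported cutoffs require piloting, since reaching 40%, for example, would take about 7.5 minutes.

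**Pilot and outcomes.** Support for the reference values is limited, so local pilot sessions will update the rate and supply its within-person variability. Operators will record fat thickness and locate the brachioradialis each time, because palmaris longus can fall faster by about as much as our target effect. Desaturation will be regressed over the first 60 seconds. Reoxygenation will be regressed from deflation to the first return to baseline.

**Validity.** An absent finger pulse waveform will establish occlusion. Slowly falling traces that meet this criterion will be retained.

**Backup equipment.** Data from another model will remain separate unless paired difference-versus-mean plots show agreement through rest, occlusion and recovery. A low mean bias is insufficient, because saturation-dependent differences survive any constant correction. Readings pinned at a device limit, such as 15% or 95%, will be flagged as compromising the nadir or overshoot area.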